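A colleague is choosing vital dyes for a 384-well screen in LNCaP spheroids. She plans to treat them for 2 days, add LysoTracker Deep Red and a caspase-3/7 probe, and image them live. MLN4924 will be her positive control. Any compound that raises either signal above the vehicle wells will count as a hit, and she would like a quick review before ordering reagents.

The dyes are suitable, but the hit rule would discard real responses. Although LysoTrackers are regarded as markers of toxicity and senescence, total Deep Red fluorescence falls with dose under these conditions and usually follows ATP. Her positive control will give a half-maximal decline near 70 nM. At 50 nM, Deep Red reveals an effect that total caspase signal misses.

She should stain after treatment with 20 nM dye for about 8 hours and score loss of total fluorescence per spheroid. Mean intensity, area, roundness and caspase signal belong in separate columns. Smaller spheroids give less signal, so a hit need not mean killing.

First she should run one 2-day dose-response plate, image it, and measure ATP in those same wells.

Is this certain to work across her library? No. Agreement holds for several anticancer drugs, but it isn't established for compounds that act on lysosomes or for spheroids that have become senescent.

If total signal follows ATP on that plate, she should screen for decreases. If signal per unit ATP shifts with dose, she should change viability assays and test for senescence or lysosomal effects.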